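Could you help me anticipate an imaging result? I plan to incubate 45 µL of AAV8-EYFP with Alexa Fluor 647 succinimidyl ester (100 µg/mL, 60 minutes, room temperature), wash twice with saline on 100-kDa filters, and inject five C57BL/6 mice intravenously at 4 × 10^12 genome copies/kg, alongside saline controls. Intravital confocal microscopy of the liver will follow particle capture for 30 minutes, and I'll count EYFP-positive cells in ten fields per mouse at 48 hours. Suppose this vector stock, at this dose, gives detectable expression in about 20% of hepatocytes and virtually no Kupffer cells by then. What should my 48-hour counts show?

Let's start with what makes a cell count as positive. Alexa Fluor 647 marks where capsids go, whereas EYFP appears only after a genome reaches the nucleus and is expressed. Kupffer cells can therefore fill with far-red particles without ever making EYFP, and the two spectra are too far apart for that dye to mimic expression.

Could something else look yellow-green? Liver autofluoresces, especially in macrophage granules. If there were no transduction at all, we would see that background alone, just as in the saline mice. Setting our threshold on those animals and looking for diffuse cellular fluorescence deals with it.

Could labelling hide the signal? The ester modifies capsid lysines, and heavy substitution can disturb entry or trafficking. However, we have only about 80 µM dye, with hydrolysis competing throughout the hour. Such conditions usually modify a small fraction of the available lysines and leave AAV infectious. To change the pattern, we would have to disable much of the vector or make Kupffer cells newly able to express it, and neither is likely. Some vector may also stick to the filters, which could trim the percentage, so we should base the dose on the recovered titre.

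We should therefore expect EYFP in roughly 20% of hepatocytes, with some variation between fields, virtually no positive Kupffer cells, and only background in the saline controls. Prominent Kupffer cell capture during the first 30 minutes would be entirely compatible with those counts.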